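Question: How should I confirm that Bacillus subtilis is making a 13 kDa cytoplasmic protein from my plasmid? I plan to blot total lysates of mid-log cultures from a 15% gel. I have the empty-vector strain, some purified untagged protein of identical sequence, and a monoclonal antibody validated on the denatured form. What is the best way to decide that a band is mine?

Best answer: The usual doubt is whether a monoclonal will recognise unfolded protein, but yours is validated for that. Less obvious is that your known and your unknown come in different backgrounds. Whenever the background influences a readout, a clean standard can point to the wrong place for a crude sample.

Your background is Bacillus lysate and your readout is band height. E. coli lysate can make the small protein CfaB run above its purified counterpart. Whether your protein and gel behave similarly is only a suspicion, but if so, you could dismiss your real product as too large.

Settle it on the first run by using purified protein mixed into lysate as the position reference. Add it to empty-vector lysate before the sample buffer, aiming for roughly the test band's intensity. Load pure protein, that mixture, test lysate and unspiked empty-vector lysate in adjacent lanes, matching growth and cell equivalents. The first two lanes will show whether there is a shift. Either way, accept a band that lines up with the mixture and is absent from the unspiked control.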